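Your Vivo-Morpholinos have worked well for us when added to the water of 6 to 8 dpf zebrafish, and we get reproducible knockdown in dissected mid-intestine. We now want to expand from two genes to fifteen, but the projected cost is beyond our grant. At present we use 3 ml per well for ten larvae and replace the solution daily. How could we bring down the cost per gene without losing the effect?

I would cut the volume first and keep the concentration that works. You currently use 300 µl per larva, and most of the oligo probably goes out with each change. Try ten larvae in 1 ml in a 24-well plate, which cuts consumption by two-thirds, and then in 0.5 ml in a 48-well plate. Use a humidified box to limit evaporation, and watch for poor swimming or deaths, especially if you feed during treatment.

Next, test whether daily replacement is necessary. Morpholinos resist enzymatic degradation, so fouling and adsorption are the likelier limits. If you now give two 3 ml doses, a single 1 ml dose uses a sixth as much, bringing fifteen genes to about 1.25 times your present oligo consumption. Feeding in a separate dish and returning rinsed larvae to the same solution helps keep it clean. Only then try a lower concentration or shorter exposure, as these are more likely to weaken knockdown.

You may also be able to drop the Vivo group. The vacuolated mid-intestinal enterocytes take up ordinary morpholino by pinocytosis, so soaking at 20 µM from 6 dpf for 24 to 48 hours can give partial knockdown in those cells only. This has been tried on few targets, so check that it is enough for your readout. Plain oligo costs less per vial but takes 20 nmol per ml, so compare cost per gene.

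Run the pilot on one validated gene, comparing your current protocol with 1 ml changed daily, 1 ml unchanged and 0.5 ml changed daily, plus plain oligo if your genes act in those cells. Use about three wells per condition and your usual mid-intestine readout, with matched control oligo under the most crowded, unchanged and plain oligo conditions. Confirm the cheapest successful version on your second gene.

If that isn't enough, microgavage uses only nanolitres per larva, so it needs far less oligo even at a higher concentration. It does take more labour and a fresh dose titration. For genes whose early loss is tolerated, you could also screen with F0 CRISPR and buy Vivo-Morpholinos only for the hits.

Before ordering, check that all fifteen genes are expressed in the mid-intestine at this age, and ask for a quote on the whole set. Once one minimum-size vial covers a gene's experiments, using less saves no more money, and the remaining savings come from ordering fewer or unmodified oligos and sharing one control across genes run together.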